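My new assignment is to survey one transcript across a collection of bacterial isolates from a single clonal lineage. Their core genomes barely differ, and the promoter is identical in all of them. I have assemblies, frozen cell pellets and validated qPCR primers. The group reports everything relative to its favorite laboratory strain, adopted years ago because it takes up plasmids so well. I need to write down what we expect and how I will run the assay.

I should compare the restriction-modification genes of our strain with those of the collection before using it to predict anything. These systems often travel on mobile elements, which a core genome tree ignores. They destroy foreign DNA, so our strain may accept plasmids because it lacks one that its relatives have. They also methylate the chromosome, so identical promoters need not be equally active. In choosing a convenient strain, we may have chosen an expression outlier.

1. I will list the systems in every assembly, counting only intact coding sequences, and flag any that separate the reference from the majority.
2. I will test activity by digesting genomic DNA with an enzyme that the relevant methylation blocks. DNA from carriers should survive, and DNA from noncarriers should be cut.
3. I will look for the recognition motif immediately upstream of my gene. Methylation-aware sequencing can show whether that site is modified.
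4. I will base my forecast on carriage. Among n independent isolates at prevalence p, I expect n × p carriers. If methylation raises this transcript and our strain lacks the system, those isolates should read higher.
5. I will run a cDNA dilution series on one carrier and one noncarrier before fixing template amounts. At full efficiency, an F-fold increase lowers Cq by log2(F) cycles.
6. I will put both controls in every run and group normalized expression by carrier status, counting each isolate once. Noncarriers should sit with a noncarrying reference. Otherwise, I need another explanation.

I cannot assume an effect on my gene. Methylation raises nanR in group B Streptococcus, but elsewhere it may lower expression or, very often, do nothing. If the reference and isolates turn out to share the same active systems, this concern disappears and I can calibrate as we always have.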